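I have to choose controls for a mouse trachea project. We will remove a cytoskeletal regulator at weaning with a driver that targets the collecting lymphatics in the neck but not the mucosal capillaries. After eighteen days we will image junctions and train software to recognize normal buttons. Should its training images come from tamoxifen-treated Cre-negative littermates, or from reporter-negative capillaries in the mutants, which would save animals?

The cheaper option equates genetically intact with healthy, in vessels plumbed into a mutant outlet. Parts arranged in series share each other's failures, since fluid that can't leave one backs up into the other.

If the neck collectors fail, the mucosal capillaries feeding them might change. I would then teach the software that damaged buttons are normal, and it would overlook that damage ever after.

I know that collector disruption in juvenile ear skin can, by itself, disorganize buttons in unrecombined capillaries within two weeks. Flow is probably the connection. I can only suspect this in the airway, especially if our collector defect proves mild, but that is enough to disqualify spared capillaries as an assumed standard.

I'll train on littermates, matching the position along the trachea and identifying capillaries by their blind ends as well as markers. Those images will set the ranges for button length, spacing and orientation. The mutants' reporter-negative capillaries go into the test set, and I'll record collector damage in each mouse to see whether the two go together.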